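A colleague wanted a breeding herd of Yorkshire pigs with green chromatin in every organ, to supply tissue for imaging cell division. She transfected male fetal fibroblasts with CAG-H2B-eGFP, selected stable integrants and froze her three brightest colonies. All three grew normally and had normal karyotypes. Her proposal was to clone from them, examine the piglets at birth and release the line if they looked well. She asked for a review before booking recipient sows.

The construct should be replaced before cloning. Pigs expressing H2B-eGFP strongly from CAG can pass all her checks, then develop lameness, tremor and ataxia at three to five months, severe enough to require euthanasia. Excess histone fusion is the probable, though unproven, cause, so her brightest colonies are a poor choice.

She should use Cas9 to insert an internal ribosome entry site (IRES) and porcine H2B-eGFP into the ACTB 3′ untranslated region, preserving the actin coding sequence, stop codon and polyadenylation signal. The circular donor needs homology arms of about 1 kb and no promoter, added polyadenylation signal, drug marker or intact guide target. She can expect about half the brightness, which is ample for chromosome imaging and compatible with healthy breeding pigs.

After sorting green cells around day four, she should grow single-cell colonies, confirm both junctions and a wild-type allele, and clone from evenly labeled heterozygotes. Since no safe expression threshold is known, release must wait until founders and offspring walk normally well beyond five months.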